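Can a control work perfectly and still give false comfort? Cells living with mild, chronic stress from a gene knockout can show normal stress markers, possibly because they have adapted. A powerful drug raises those markers, so the assay seems sound, but this proves only that large responses are detectable. In general, a history of stimulation can mute a readout, and a control that tests something else will not reveal the loss.

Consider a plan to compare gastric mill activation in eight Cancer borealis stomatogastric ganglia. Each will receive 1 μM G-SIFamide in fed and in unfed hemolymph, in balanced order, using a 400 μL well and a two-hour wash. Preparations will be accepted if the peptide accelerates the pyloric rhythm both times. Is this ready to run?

The second measurement comes from already stimulated tissue, where a weak response may reflect history. The ganglion corresponds to the knockout cells, and pyloric acceleration to the reassuring drug control. One application in hemolymph suppresses gastric mill activation for hours but spares the pyloric response. Preparations would pass inspection while the second hemolymph looked falsely feeble, and balancing would merely dilute the feeding difference. The mechanism is unknown.

A more sensitive assay helps with the cells, but here the rhythm itself is lost, so the design must change. Randomize each ganglion to one hemolymph. Apply it alone for 15 minutes, then once with peptide for 15 minutes. Compare between ganglia, recognizing the rhythm by inferior cardiac neuron bursts of at least one second with pyloric interruptions.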